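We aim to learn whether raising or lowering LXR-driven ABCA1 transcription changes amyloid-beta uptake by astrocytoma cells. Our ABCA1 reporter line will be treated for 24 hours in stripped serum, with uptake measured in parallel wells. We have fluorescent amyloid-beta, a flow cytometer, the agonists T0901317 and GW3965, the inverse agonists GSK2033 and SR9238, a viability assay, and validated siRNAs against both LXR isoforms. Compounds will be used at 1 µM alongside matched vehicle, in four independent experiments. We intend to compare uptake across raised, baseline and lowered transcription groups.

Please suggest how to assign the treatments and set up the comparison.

The natural assignment is agonists for raised transcription, vehicle for baseline and inverse agonists for lowered, but those labels need to hold in your cells. Stripped serum removes much of the natural LXR ligand, so there may be little activity left to suppress. Unchanged uptake would then say nothing about lowering transcription. The siRNAs are also an unreliable way to make a lowered group, because unliganded LXR represses ABCA1 and removing it can raise basal expression.

A change in uptake could also arise without LXR. T0901317 acts on other nuclear receptors, including PXR, and GSK2033 is not reliably selective either. Agreement between two compounds helps, but pooling them could conceal an effect driven by just one. Loss of the effect after LXR knockdown would be much stronger evidence. Toxicity and solvent effects worry me less, since your viability assay and matched vehicle address them.

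The cytometer introduces another ambiguity, because amyloid-beta sticks to membranes and surface peptide fluoresces just as internalized peptide does. Since ABCA1 changes membrane lipids, altered binding could follow the reporter closely and even disappear with knockdown. I cannot say how large that contribution will be, but the present comparison would count it as uptake.

I would run vehicle and all four compounds separately, each under control siRNA and combined LXR-alpha and LXR-beta knockdown, calling a treatment raised or lowered only when the reporter confirms it. Give each condition the same short amyloid pulse at 37°C and in matched wells at 4°C, using the difference to estimate internalization. Compare each compound with vehicle in the same siRNA background, treating the four experiments as blocks, and test whether knockdown shrinks its effect. Opposite, knockdown-sensitive responses would show that LXR activity regulates uptake in step with ABCA1 transcription, although APOE or another LXR target could still be the mediator.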